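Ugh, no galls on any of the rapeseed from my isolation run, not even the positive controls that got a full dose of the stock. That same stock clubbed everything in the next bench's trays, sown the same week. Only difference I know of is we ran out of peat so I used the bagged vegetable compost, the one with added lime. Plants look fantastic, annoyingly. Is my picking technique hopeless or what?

The limed compost is the likely culprit, since high pH and calcium suppress clubroot. Your positive controls failed too, so this run says nothing about your picking.

1. Measure the pH of both mixes in a water slurry. Around 7 or above in yours supports this, though calcium can also suppress infection at lower pH.
2. Sow a few controls in each mix, using unlimed peat adjusted to pH 5.5 to 6 as the comparison. Give each about 10 million spores, keep them wet for two weeks at 20 to 25 °C, and check at five to six weeks.
3. If both fail, compare watering and cultivar with the next bench.

Resume picking once controls club, and wash your current roots before binning them, as any tiny gall could be worth saving.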